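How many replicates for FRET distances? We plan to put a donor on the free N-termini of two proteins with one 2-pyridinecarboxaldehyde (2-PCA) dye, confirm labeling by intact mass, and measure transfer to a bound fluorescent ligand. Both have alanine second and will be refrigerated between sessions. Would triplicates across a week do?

Best answer: Every replicate inherits an assumed structure. Reactive conditions can alter more than the intended group, and isomers weigh the same. Crystallographers meet this when a ligand's oxygen shifts from nitrogen to carbon, probably under X-rays, while the original model still fits well. A misplaced donor would likewise give you a reproducible distance from the wrong point.

One added label doesn't establish its site. On at least one scaffold, 2-PCAs form lasting adducts at neither the N-terminus nor lysine, and both selectivity and lifetime vary with the protein–reagent pair.

Before scheduling triplicates, try several reagents on each protein. Take spectra before and after 24 hours of dialysis at 4 °C. Wherever multiple labels persist, change reagent or locate the single label by digestion and tandem MS. Then follow retention for a week under dialysis, and fit your replicates within the period that the label lasts.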